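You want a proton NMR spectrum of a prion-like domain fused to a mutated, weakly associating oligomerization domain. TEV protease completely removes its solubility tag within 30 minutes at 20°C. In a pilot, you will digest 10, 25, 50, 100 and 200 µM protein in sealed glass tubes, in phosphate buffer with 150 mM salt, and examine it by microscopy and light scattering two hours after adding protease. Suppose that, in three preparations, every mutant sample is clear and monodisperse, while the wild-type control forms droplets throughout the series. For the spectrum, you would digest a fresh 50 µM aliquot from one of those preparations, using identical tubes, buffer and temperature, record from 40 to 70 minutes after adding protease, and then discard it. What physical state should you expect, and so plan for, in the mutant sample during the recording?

Cleavage is complete by 30 minutes, so the protein present during the recording will be the same tag-free species examined in the pilot. The preparation, tubes, buffer and temperature also match, leaving little room for a shifted phase boundary. At 50 µM, I will be fourfold below a concentration that was clear in three preparations, and the wild-type droplets show that the methods can detect condensation under these conditions.

The pilot does look at two hours, whereas I will record between 40 and 70 minutes. Could droplets be present then and disappear before the later inspection? Something would have to make condensation favourable at first and unfavourable afterwards. Here the tubes are sealed, the temperature and buffer are constant, and the only intended reaction has finished. Removing a solubility tag should increase the tendency to associate, and TEV is too specific for continued digestion to be a likely route back into solution. Even if partly cleaved material briefly clustered, it would be used up before recording began. Slow aggregation or droplet ageing would generally make trouble more evident at two hours than at one.

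Droplets might also settle or coat the glass, leaving clear liquid above them. But that would have to remove every visible and scattering trace, even at 200 µM and in all three preparations, while wild-type droplets remained readily detectable in identical tubes. I consider that remote. Small, reversible oligomers are more plausible, since the domain still associates weakly and a monodisperse sample need not be monomeric. They could broaden some lines, but they would not constitute a separate phase. Whatever happens over longer periods is irrelevant to a sample discarded at 70 minutes.

I expect a clear, homogeneous solution throughout the recording. Although that is an inference from a later observation, I am confident in it, and an additional pilot time point is unlikely to repay the protein and effort. I would set up an ordinary solution proton experiment and record as planned.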